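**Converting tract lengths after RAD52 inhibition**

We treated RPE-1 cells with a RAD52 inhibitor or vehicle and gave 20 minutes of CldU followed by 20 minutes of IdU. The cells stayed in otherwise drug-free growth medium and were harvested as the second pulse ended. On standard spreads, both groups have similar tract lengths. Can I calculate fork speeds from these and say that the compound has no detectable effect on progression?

**Best answer**

Yes. Multiply each ongoing fork's IdU length by your stretching factor, commonly 2.59 kb/µm for spreads, and divide by 20 minutes. Report the difference between groups with a confidence interval across independent experiments.

RAD52 inhibition can mislead when you stall forks after labelling and ask whether they were degraded. One remaining nascent strand may then preserve the stain until S1 nuclease removes it. You imposed no stall and are asking how far synthesis travelled, which the undigested tract records. Your conclusion about progression can rest on these measurements.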